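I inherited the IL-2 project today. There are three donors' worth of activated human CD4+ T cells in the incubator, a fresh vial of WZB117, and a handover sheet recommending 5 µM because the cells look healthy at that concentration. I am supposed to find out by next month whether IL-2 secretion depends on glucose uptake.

Looking healthy doesn't establish selectivity. WZB117 depresses these cells' respiration from 1 µM, whereas stopping glycolysis takes about 100 µM. Labs disagree, so I'll check ours.

I'll run 1–100 µM against vehicle, following oxygen consumption for 25 minutes in glucose-free medium with glutamine, then adding glucose and reading acidification. Any drop before glucose can't be blocked import. A usable dose must strongly suppress the acidification rise while sparing respiration and viability. Quite possibly none will, and then I'll measure IL-2 after withdrawing and restoring glucose.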